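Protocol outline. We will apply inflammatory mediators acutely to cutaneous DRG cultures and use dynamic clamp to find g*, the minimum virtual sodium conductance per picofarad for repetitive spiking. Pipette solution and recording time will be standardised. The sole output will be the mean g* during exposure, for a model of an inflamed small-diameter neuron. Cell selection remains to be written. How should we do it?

Comments. Differences in dialysis are limited by your fixed solution and timing. A more interesting issue is that some candidate cells begin near the level that treatment produces, which compresses any before-and-after change. Mediators lower g* by 45–65% in medium–large neurons but only 10–30% in small ones, so studies of the shift do better with larger cells.

Your small cells may well shift very little. But the model needs only the level they reach, and that is equally valid however short the journey. Make the ordinary choice.

1. Select neurons below 30 µm, matching the model.
2. During exposure, reset to −65 mV and raise conductance, rechecking rheobase, until rheobasic steps evoke more than three spikes.
3. Report the arithmetic mean, including zeros for cells needing no added conductance.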